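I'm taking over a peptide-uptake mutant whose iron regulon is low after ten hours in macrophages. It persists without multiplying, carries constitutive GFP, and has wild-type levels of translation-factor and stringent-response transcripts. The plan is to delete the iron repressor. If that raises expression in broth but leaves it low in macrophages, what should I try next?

All my signs of an active cell are accumulated material, which can linger after production stops. Uridine uptake assays have a similar weakness: a transport blocker can raise the reading, possibly by trapping uridine the cells already had.

My GFP could be hours old, and RNA-seq gives only each transcript's share. The mutant may be unable to induce anything, despite those normal transcripts. I could delete regulators for months without finding a link.

So next, or better before the deletion, I'll put an anhydrotetracycline-inducible reporter of another colour into both strains and verify it in broth. Separate macrophage wells will get 300 ng/mL or vehicle for two hours, starting at one or ten hours, with parallel viable counts. If live mutants lose their early response while wild type keeps responding, I'll treat the low regulon as part of a general quiescence.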